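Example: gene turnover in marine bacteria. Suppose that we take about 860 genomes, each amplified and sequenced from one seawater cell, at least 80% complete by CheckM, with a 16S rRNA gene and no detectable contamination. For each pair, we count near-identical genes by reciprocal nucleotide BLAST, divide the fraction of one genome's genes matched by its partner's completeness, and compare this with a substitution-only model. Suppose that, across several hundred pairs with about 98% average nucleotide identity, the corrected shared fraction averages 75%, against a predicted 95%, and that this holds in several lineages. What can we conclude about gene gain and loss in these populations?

If the gap proved false despite clean quality checks, the first suspect would be the completeness correction. CheckM counts conserved markers, so it would miss preferential loss of other regions during amplification or assembly. To turn 95% into 75%, however, a genome scored as 90% complete would have to contain only about 71% of its genes, systematically across lineages. Amplification dropout is largely random between cells and removes markers too. Marker clustering and poorly assembled islands could plausibly contribute a few percentage points, but are unlikely to contribute twenty.

The second suspect would be genes that are present but too divergent to match. Yet if a fifth of genes differed by 10%, they alone would account for all the divergence at 98% identity. A stringent cutoff could still exclude some fast-evolving or recombined alleles, which a relaxed protein search would identify.

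The likeliest reading is that substantial gene turnover is real. Even close relatives differ in roughly a fifth of their genes beyond what substitution predicts, with that figure probably including some replacement by divergent alleles and a little recovery bias. Pairwise comparisons do not separate gains from losses or give rates per year, which would require a phylogeny and a time calibration.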